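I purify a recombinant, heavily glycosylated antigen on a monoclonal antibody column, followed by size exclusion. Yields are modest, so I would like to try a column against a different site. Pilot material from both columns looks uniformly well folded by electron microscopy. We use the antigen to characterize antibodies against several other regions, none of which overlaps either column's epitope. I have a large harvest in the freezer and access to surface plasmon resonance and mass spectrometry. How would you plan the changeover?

Split that harvest between the columns and compare binding at every major epitope cluster, including those far from both capture sites. A column selects whole molecules, and the ones it favors can carry different glycans across their entire surface. Distant epitopes can therefore shift while microscopy shows perfect folding.

1. Include a third portion purified on a less selective reference column, such as 2G12 for an HIV-1 Env trimer. Give all portions identical size exclusion.
2. Look for strong selection. Low recovery and low binding stoichiometry are warnings, as are shallow or plateauing neutralization curves where relevant. Complete neutralization does not rule it out. Given your modest yields, your current material may be the skewed preparation.
3. Run surface plasmon resonance at matched antigen capture levels. Do not normalize to a supposedly unaffected antibody, because its binding may have moved too.
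4. Assess binding level separately from dissociation. An antibody can leave two preparations equally slowly yet occupy fewer sites in one. Titrate Fabs and calculate Fabs per antigen as (maximum Fab response / captured antigen response) × (antigen mass / Fab mass).
5. Compare any differences with site-specific glycan mass spectrometry. An overall profile can conceal, or even run opposite to, changes at individual sites.
6. Adopt the column that preserves the epitopes you study. For broad coverage, consider the less selective column or a mixture of preparations.

Expect small shifts if both columns prove to recover nearly all the antigen. The evidence for distant effects is narrow, and their link to glycans is correlative, so let your own comparison establish both direction and size.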